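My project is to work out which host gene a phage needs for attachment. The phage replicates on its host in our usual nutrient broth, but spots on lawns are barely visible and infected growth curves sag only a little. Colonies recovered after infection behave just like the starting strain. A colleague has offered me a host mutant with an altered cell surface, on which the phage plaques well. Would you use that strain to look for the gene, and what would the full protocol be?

Keep that strain in reserve. An altered background can change which mutants appear, and you may recover ones that still bind the phage. Your survivors behave like the parent, which suggests that killing is too weak to select anything. Cells in rich broth may expose little receptor, so try changing how you grow the original host.

Begin by setting up paired cultures at 10⁵ CFU/mL, one uninfected and one with an equal number of phage, in your broth and in a suitable minimal medium. MOPS containing 20 mM acetate, calcium and iron is one option if your host grows on it. Use cells in the growth phase you will later infect, since overnight cells can have quite different surfaces. Read optical density over 24 hours and calculate infected area divided by uninfected area for each pair of curves. You want a small ratio together with clearing you can see. Published experience is limited and varies between labs, so this comparison is how you learn whether the approach suits your phage.

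Once a medium gives clearing, do everything in it, including precultures, streaking and retests. Returning to broth could erase the difference between parent and mutant.

Next, dilute cultures at OD600 0.5 into 90 wells, giving each 10⁴–10⁵ cells and 10⁸ PFU in a final 200 µL. Shake the sealed plate, for 36–48 hours if the medium is minimal. If K wells remain clear and each received N cells, the mutant frequency is −ln(K/90)/N. Tune N to leave 20–80 clear wells. Growth everywhere calls for fewer cells if the survivors prove resistant, and for different conditions if they prove sensitive.

Finally, purify survivors from separate cultures through three streaks, verify resistance and sequence them together with the parent. Allow ten minutes of adsorption at one phage per hundred cells, and look for mutants that leave almost all the phage free. Restoring the gene should bring back both binding and plaques.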